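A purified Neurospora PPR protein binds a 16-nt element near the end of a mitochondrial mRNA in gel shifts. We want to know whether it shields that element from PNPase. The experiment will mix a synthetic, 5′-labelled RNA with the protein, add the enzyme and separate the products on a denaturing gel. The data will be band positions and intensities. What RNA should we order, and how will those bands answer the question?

Consider the possible fates of one molecule. Free RNA is destroyed. Bound RNA persists if PNPase either fails to engage or engages and then stalls. In a simplified picture, let b be the fraction bound, e the chance of engagement on bound RNA, and d the chance that an engaged enzyme gets through the protein. Then:

Full-length fraction = b(1 − e)

Shortened fraction = be(1 − d)

The customary 3′ tail pushes e toward one, so everything depends on d. If this processive enzyme dislodges the protein, both bands vanish even when all the RNA was bound. A tail of roughly 8 nt may suffice. Since d is unknown, we should reduce e by letting the protein cover the end.

Therefore, order the element with only 0–1 nt downstream, a 3′ hydroxyl and 0–2 nt upstream. Use the longer native motif if one exists.

Begin by incubating trace RNA with about 1 µg protein in 15 µL for 20 minutes on ice. Add 0.2 µg PNPase and digest at 25°C for 30 minutes in 2 mM magnesium and 2 mM phosphate.

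With nothing to trim, the measurement becomes:

Survival = full-length signal with protein and PNPase ÷ full-length signal with protein alone

The denominator accounts for nucleases in the preparation. Even partial survival counts, provided that it grows with protein dose, BSA cannot substitute, and a matched nonbinding RNA is destroyed. If nothing survives, test b by gel shifting that same RNA.

This design gives no positional information. For a boundary, try Dis3 on another RNA with about 9 nt upstream and 12 nt downstream, expecting 9 + 16 + (3 to 5), or 28–30 nt.

Displacement is an inference from one yeast protein, and findings elsewhere are mixed. Some tight binders do stall PNPase, so check your case by digesting tailed and untailed RNAs together.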